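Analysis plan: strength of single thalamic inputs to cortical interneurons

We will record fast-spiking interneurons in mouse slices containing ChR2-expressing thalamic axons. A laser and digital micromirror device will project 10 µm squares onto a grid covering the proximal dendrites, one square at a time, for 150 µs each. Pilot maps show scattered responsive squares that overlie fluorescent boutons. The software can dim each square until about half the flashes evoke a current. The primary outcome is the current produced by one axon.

We will measure this outcome on the plateau of each square's recruitment curve. Dim flashes on a bouton can evoke late, jittery, miniature-sized currents, probably because slow depolarization admits less calcium. Successes at 50% failures could therefore be only about 40% of the unitary amplitude.

At each site, we will raise energy (power × duration) from subthreshold, collecting 80–100 trials per level and searching at least 10 ms after each flash. Failure rate, success amplitude, latency and jitter (the SD of latency) will be plotted separately. The outcome will be the mean success amplitude at the lowest energy where amplitude and failures have both leveled off and timing is tight. Settings will not be shared between sites.

Isolation will come from the small square. At working energy, shifting it in 2 µm steps must abolish the response within about one square width. Sites with a further amplitude step beyond the plateau will be flagged, and TTX block will be confirmed.

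Evidence for the near-threshold effect is limited and mixed, so we will check it by comparing threshold, plateau, miniature and electrically evoked amplitudes.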